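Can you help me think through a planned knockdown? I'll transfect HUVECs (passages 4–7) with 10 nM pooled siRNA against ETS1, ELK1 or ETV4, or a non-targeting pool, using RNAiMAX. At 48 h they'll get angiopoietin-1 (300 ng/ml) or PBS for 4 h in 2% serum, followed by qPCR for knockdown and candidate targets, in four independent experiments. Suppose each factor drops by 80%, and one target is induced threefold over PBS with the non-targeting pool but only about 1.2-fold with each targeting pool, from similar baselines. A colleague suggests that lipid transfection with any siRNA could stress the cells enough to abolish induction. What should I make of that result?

Your colleague's mechanism is possible in principle. Cationic lipid can perturb HUVEC membranes, duplex RNA can trigger innate sensing and occupy the silencing machinery, and medium changes and low serum add stress. However, your non-targeting cells receive all of these and still respond threefold, while the PBS wells account for vehicle and handling. Any shared stress is evidently too small to abolish induction. Similar baselines also argue against the response being hidden by prior activation.

What the control does not share is the siRNA sequences. A pool could silence unintended transcripts, but pooling at 10 nM dilutes individual seed effects, and three different pools are unlikely to suppress the same response by accident. Because these factors are related, cross-silencing or cross-regulation is worth checking by measuring all three in each knockdown with the cDNA you already have. Similar protein domains do not generally mean siRNA matches, though, and near-complete loss with each pool is reasonable if the factors cooperate or act in sequence.

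I would read the result as evidence that ETS1, ELK1 and ETV4 are each needed for full induction of this target by angiopoietin-1 under these conditions. Going from threefold to 1.2-fold removes about 90% of the increase above baseline, and general transfection stress does not explain it. Untransfected cells would only tell you whether transfection trims the overall response. An independent siRNA or rescue would strengthen each assignment, and you would need binding evidence to claim direct regulation, but the experiment can go ahead as planned.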